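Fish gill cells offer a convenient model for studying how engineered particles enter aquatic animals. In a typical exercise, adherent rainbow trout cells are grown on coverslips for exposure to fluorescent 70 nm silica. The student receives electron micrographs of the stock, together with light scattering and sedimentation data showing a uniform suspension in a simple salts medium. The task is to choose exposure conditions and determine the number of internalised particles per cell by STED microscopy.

Prepare the exposure freshly in complete medium containing 10% serum. Silica that stays dispersed in protein-free liquid may nevertheless gather into micrometre-sized masses at the cell surface. These overload the detector and cannot be segmented, and weaker illumination makes individual particles disappear. Serum suppresses the masses, probably by coating the particles with protein. Because the evidence comes from lung cells, inspect a trial coverslip of exposed gill cells before counting. Proceed if the spots are distinct, and otherwise reduce the concentration. The resulting counts apply only to exposure with serum.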